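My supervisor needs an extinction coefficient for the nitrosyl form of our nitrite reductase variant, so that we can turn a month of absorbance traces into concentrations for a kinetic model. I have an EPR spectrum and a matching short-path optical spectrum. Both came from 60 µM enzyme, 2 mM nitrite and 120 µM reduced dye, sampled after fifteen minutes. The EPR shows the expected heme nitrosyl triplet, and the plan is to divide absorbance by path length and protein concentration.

These spectra come from whatever fraction of the enzyme held NO at fifteen minutes. A variant can leak NO and exhaust two equivalents of dye replacing it. It can also need over an hour to convert, probably because reduction is pulled along by slow departure of the proximal ligand. The triplet therefore establishes identity without establishing occupancy. If only a third converted, my difference coefficient would be threefold too small and the model's nitrosyl concentrations threefold too large.

I'll remake the mixture anaerobically at pH 7 and give it 30 minutes. Then I'll add DEANO to 1.8 mM from a 20 mM alkaline stock, so that abundant free NO keeps the sites occupied. After another hour under a cap, I'll take the optical spectrum and freeze the EPR portion.

Full conversion isn't guaranteed for our protein. I'll count spins against Cu-EDTA near 100 K at nonsaturating power, correcting for dilution. I'll also compare a portion frozen before the donor, since NO may shift the balance of five- and six-coordinate forms. Only then will I calculate Δε = ΔA/(path length × nitrosyl concentration).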